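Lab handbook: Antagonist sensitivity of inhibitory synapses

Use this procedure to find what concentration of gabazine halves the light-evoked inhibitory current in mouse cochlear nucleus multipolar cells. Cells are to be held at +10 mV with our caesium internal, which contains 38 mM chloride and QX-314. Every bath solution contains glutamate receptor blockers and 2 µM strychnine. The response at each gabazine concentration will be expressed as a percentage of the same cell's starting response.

A single holding potential is appropriate for this job. It becomes misleading when GABA-A and glycine amplitudes are compared as though they were conductances, because the two currents can reverse 10–15 mV apart in one cell. That separation varies from lab to lab, and anyone planning such a comparison should measure both reversals first. Here, strychnine is present throughout. Only the GABA-A current remains, and it is compared with itself far from its reversal, so a steady driving force cancels out of the percentage.

1. **Let the internal equilibrate after break-in.** Chloride and caesium need several minutes to settle, and early changes would distort the baseline.

2. **Move to +10 mV and wait for a steady holding current.** This voltage gives a clear outward response that remains measurable when partly blocked.

3. **Collect five minutes of stable baseline, flashing every 20 seconds.** Keep light intensity and duration fixed so that the same inputs are recruited. The interval allows recovery between responses.

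4. **Apply gabazine in increasing concentrations.** Wait for a plateau each time, since measuring too soon underestimates the block.

5. **Monitor series resistance on every sweep.** A rise shrinks the recorded current and can mimic the drug. Exclude cells using a limit chosen beforehand.

6. **Finish with 10 µM gabazine.** Loss of the response confirms that you were following a GABA-A current.

7. **Interleave vehicle recordings of equal length.** These show how much the response declines with time alone.

8. **Average the baseline-subtracted responses at each plateau.** Calculate 100 × amplitude in drug ÷ starting amplitude, which removes differences in response size between cells.

9. **Fit percentage against log concentration for each cell.** Separate fits preserve the variation between cells. Report the concentration giving 50% block directly from these recordings at +10 mV.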